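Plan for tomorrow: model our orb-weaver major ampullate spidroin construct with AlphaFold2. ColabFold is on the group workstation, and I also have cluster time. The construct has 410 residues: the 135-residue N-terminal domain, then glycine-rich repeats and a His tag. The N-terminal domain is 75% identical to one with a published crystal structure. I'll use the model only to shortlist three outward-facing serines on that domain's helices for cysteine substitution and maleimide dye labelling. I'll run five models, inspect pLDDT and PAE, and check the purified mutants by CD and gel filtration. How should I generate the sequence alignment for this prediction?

What the alignment has to deliver is fairly modest: the right five-helix fold, with each helix in the right register, so I can tell which serines face solvent. Would a deeper search on the cluster change that? Spidroins are a narrow family, but the N-terminal domain is their best conserved part and has been sequenced across many spiders and silk types. With a crystal structure at 75% identity, I could nearly read the positions off a pairwise alignment. Extra distant sequences are unlikely to move any of them.

The repeats deserve more thought, since they and the tag make up two thirds of the construct. Glycine-rich sequence can attract unrelated low-complexity hits, leaving an alignment that looks deep while covering the domain thinly. But I am choosing no sites there, and the domain folds independently. Submitting just its 135 residues removes the issue at no cost. All I lose is a low-confidence tail whose predicted position would tell me nothing dependable about dye access.

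Then there is dimerisation. This domain pairs up as the pH falls towards 6, so a serine exposed in a monomer model could lie in the interface. That could affect my shortlist, although no choice of alignment would fix it. These domains commonly crystallise as dimers, so the related structure should show me which face to avoid. As for a substitution that unexpectedly disturbs folding or assembly, the CD and gel filtration I already plan will test that more directly than a better prediction could.

I am very confident that the ordinary route is enough. Tomorrow I'll give ColabFold the N-terminal domain on the workstation, let its default MMseqs2 search build the alignment, and run the five models with the usual pLDDT and PAE inspection. I'll pick three exposed helical serines with the best model overlaid on the crystallographic dimer, and leave the cluster time unused.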